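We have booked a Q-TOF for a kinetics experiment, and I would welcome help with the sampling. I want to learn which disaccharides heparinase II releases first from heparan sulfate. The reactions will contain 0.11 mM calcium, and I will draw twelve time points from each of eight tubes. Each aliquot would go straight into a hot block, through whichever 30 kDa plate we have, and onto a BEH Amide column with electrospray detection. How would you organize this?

Preload your collection tubes with EDTA. Heat will stop the enzyme, but calcium-containing digests without EDTA cost an amide column its separation relatively quickly, while with EDTA the separation holds. That comes from practical use of the column rather than a controlled comparison. Your release curves depend on isomers staying resolved through all 96 injections, since accurate mass cannot tell them apart.

1. Put 5 µL of 25 mM EDTA in each tube and add 45 µL of reaction at the chosen time, giving 2.5 mM.
2. Transfer it immediately to 95 °C for 10 minutes.
3. Centrifuge for 5 minutes at 3364 × g.
4. Spin the supernatant through a 30 kDa cellulose plate at the same settings.
5. Combine the filtrate with an equal volume of acetonitrile in glass, and inject.

Do not take just any plate from the shelf. Polyethersulfone and polypropylene ones shed large amounts of PEG-like material into water/acetonitrile, which can suppress your electrospray signal. Order the cellulose Millipore MSUN03010, and have all 96 EDTA tubes ready before you start the clock.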